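It is easy to conclude that glial progenitors are poor material for making dopamine neurons, since they yield few in the medium used for fibroblasts. With another base medium and no small-molecule cocktail, however, they yield many more, possibly because they need less chemical help. Removing the cocktail harms fibroblast conversion.

Two plasmids can similarly seem equal when injected into the cytoplasm of medaka eggs. Injected into the yolk, one produces several times more protein than the other, possibly because its promoter is especially active in the surrounding layer.

Each comparison depends on how well the common condition suits each candidate.

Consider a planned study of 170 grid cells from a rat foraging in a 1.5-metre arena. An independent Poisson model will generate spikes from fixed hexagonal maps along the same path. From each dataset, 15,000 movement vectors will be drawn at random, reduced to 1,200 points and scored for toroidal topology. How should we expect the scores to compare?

Again, candidates of different origin meet under one condition, and the one further from its optimum will be underrated. Recording and model correspond to the two cell types or plasmids, and the sampling rule to the medium or injection site.

Which one suffers is a particular fact about grid cells. Expect the model to score higher, since random sampling helps its torus and drastically weakens the recorded one. A reader might wrongly infer that the real population is barely toroidal. Among the most active vectors the ranking reverses, probably because these capture oscillation peaks in recordings and noise in the model.

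Random time points are therefore not a neutral basis for comparison. A protein producer can simply adopt the best site, but here the reversal belongs in the result. As the main analysis, process the 15,000 most active vectors and 15,000 random vectors from both datasets identically. Add a simulation whose cells share an oscillation at the recorded frequencies, usually near 4 and 8 Hz, which should behave like the recording. Repeat over about 20 simulations and draws, and report every dataset under both rules.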